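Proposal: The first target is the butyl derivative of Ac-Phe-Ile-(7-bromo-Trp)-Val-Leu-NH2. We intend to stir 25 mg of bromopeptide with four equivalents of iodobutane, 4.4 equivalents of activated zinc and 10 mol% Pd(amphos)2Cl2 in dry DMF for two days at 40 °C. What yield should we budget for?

Review: Any forecast depends on how much of this strongly hydrophobic material actually dissolves. Reagents with a limited lifetime can decay while a suspended solid trickles into solution, so extra time may achieve little. Here the organozinc reagent and catalyst would be waiting on the peptide. If it dissolves poorly, budget for a third at best, and possibly nothing. Heavy debromination also accompanies this behaviour in DMF, although solubility is only the likely explanation.

A better prospect is to replace two fifths of the DMF with anhydrous DMSO, which the reaction tolerates. Verify dissolution, and try one quarter DMSO too if peptide can be spared. Such DMF-rich mixtures appear to outperform DMSO alone. Their support comes from the more reactive 6-bromo isomer, however, so base the budget on a small trial in 3:2 DMF/DMSO, measuring product separately from debrominated peptide.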